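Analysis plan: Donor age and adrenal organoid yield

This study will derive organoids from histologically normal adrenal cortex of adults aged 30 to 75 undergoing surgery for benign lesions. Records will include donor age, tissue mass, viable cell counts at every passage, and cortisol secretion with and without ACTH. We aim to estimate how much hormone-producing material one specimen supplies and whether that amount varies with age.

Yield will be measured in free-floating cultures, started without matrix at about 30,000 cells per well in Pluronic-coated 24-well plates. Expansion will equal cells recovered divided by cells seeded, multiplied across passages one to three, beyond which growth slows markedly.

Matrigel domes would confound yield with handling loss, since embedded cells grow adherently and most are not recovered at passaging. Hindered self-assembly is the likely explanation. Because this guidance rests on one laboratory's experience, any matrix will be assessed separately on surplus cells, against recovery from suspension.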